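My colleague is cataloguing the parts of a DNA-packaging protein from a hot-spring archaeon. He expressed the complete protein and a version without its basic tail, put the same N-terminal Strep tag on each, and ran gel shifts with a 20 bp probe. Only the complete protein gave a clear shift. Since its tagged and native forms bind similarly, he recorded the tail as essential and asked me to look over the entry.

A protein can grip DNA through several surfaces, so blocking one may do little until another is removed. The Strep tag could be obstructing a surface that matters only once the tail is gone. His check on the complete protein cannot reveal this, because the tail was there to compensate.

He should cut the tag off both proteins and purify away the tag, protease and uncleaved material. Failing that, he should add a C-terminally tagged pair. Each pair then needs titrating against roughly 1 nM probes of 20, 40 and 60 bp, in one buffer and at equal GC content. Length matters because a short probe may leave no room for some contacts.

For every probe, he should divide the tailless KD by the complete protein's KD. If removing the tag changes that ratio beyond replicate error, the untagged ratio is the one to report. “Essential” is justified only if binding disappears under all these conditions.

Nobody can tell from his gel whether the tag interfered, and how often this happens is unclear. For now, the entry should describe only this fusion on this probe.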